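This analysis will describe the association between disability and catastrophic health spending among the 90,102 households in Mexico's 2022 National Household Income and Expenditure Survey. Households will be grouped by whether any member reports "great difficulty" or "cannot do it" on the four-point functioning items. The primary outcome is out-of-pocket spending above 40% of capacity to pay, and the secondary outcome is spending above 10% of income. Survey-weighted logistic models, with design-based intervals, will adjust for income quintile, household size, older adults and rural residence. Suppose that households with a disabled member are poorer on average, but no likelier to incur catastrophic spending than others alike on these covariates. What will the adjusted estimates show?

Let's follow one household through the survey. Someone has great difficulty walking, earnings are low, and some months bring medical bills. The interview records functioning, income and recent spending, and we then compare this household with others of the same income quintile, size, older-adult composition and rural status. Long-standing disability is unlikely to change between questions. Bills are lumpier, so our household may be caught in a quiet or an expensive spell, but so may its comparators.

Could we have drawn the disability line too generously and manufactured an association? To do that, the wrongly included households would have to be both numerous and unusually prone to catastrophic spending at the same covariate values, perhaps because a passing illness caused both the reported difficulty and the bills. But we count only the two most severe responses and leave out mild difficulty, which is the conventional, fairly strict threshold. Misclassification unrelated to spending would generally dilute a real difference, and here we have no difference to dilute.

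We might also worry that our household is poorer than its comparators even within a quintile, so that a modest bill crosses the threshold more easily. That can matter in real data, but our supposition is already that risk is equal among households alike on these covariates. We would need a badly misspecified model to leave an appreciable association, and flexible terms for household size and older adults make that unlikely.

So we expect adjusted odds ratios close to 1 for both the 40% capacity-to-pay outcome and the 10% income outcome, with design-based intervals that will usually include 1. With 90,102 households these should be fairly narrow, though wider for the rarer outcome. The crude odds ratios may differ from 1, probably upwards if poorer and older households face more catastrophic spending, but adjustment should remove that difference.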